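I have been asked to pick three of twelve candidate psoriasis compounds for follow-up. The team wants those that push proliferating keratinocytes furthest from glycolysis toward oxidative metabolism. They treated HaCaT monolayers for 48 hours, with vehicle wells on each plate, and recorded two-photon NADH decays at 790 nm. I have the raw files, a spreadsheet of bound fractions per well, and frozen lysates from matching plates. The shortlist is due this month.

The routine answer is to sort by bound fraction, but that could rank the compounds by their effect on keratin. Keratin shares NADH's emission band and decays in about 1.5 ns, so it lands in the slow component. If it supplies a fraction k of that amplitude, the measured free-to-bound ratio is roughly (1 − k) times the real one. I don't know k, and each compound could change it, so normalizing to vehicle won't save me. Neither will masking, since keratin overlies the mitochondria.

Above all, I need new images at 720–750 nm, collected around 450–470 nm. At 790 nm we are already on the steep rise in interference.

To settle the wavelength, I'll step from 725 to 810 nm on NADH, keratin and their mixture, then on HaCaT cells and fibroblasts. A drift toward 1.5 ns that the fibroblasts lack would implicate keratin. All plates will then be imaged at a single setting short of that drift.

Next I'll fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂) with instrument-response convolution. Clean residuals won't prove there are only two emitters, and an extra exponential is unlikely to pull keratin out. My provisional ranking will use shifts in the distribution of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), which is steadier than its parts but still includes keratin. The a₁/a₂ column gets the heading "apparent ratio."

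The lysates can go on a keratin immunoblot today. Any compound that moves both keratin and τm needs independent support, such as oxygen consumption, before I shortlist it.

Time permitting, I'll compare keratin 14 silencing with a non-targeting control, because short excitation may leave some keratin signal. A drop in τm would flag that. It couldn't give me k, since silencing may itself disturb metabolism, pH or viscosity.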